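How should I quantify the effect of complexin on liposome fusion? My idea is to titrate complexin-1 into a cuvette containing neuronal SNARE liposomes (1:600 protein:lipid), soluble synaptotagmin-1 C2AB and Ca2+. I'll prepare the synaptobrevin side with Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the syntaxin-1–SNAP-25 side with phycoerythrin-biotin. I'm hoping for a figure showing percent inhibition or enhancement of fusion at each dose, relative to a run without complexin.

Your complexin-free reference already depends on which side is labeled with what. Switch the probes in a C2AB/Ca2+ reaction and lipid mixing plunges, while content mixing also declines. You'll have to measure whether complexin changes that gap.

Prepare your two batches and two with the probes switched, alike in size, protein content and probe loading. Run both pairs without complexin and at each key dose, using 0.25 mM lipid per population and 5 µM unlabeled streptavidin in the buffer. Collect both signals at once, and calibrate FRET against dye density in each membrane type.

Why should switching matter? Nobody knows for sure. One conjecture is that basic residues on syntaxin-1–SNAP-25 draw the anionic dyes out of synaptobrevin membranes without fusion, while repeated fusion of some synaptobrevin liposomes distorts content probe ratios.

Use one calibrated orientation only where both signals match within batch variability and content mixing verifies fusion. If the gap reappears in a new preparation, plot both titrations as changes in signal, and label neither as the amount of fusion.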